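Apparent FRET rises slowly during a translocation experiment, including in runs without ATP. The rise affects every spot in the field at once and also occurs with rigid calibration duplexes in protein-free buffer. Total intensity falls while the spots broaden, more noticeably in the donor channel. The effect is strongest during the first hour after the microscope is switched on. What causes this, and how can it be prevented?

This is almost certainly thermal focus drift as the microscope warms up. Defocus spreads light outside the integration apertures, and because the two channels have slightly different focal planes, the donor loses more than the acceptor. Apparent FRET therefore rises everywhere without any change in dye separation.

To confirm it, refocus on the calibration duplexes after the rise has developed. Spot width, intensity and FRET should recover together. Deliberately defocusing a warm microscope by a few hundred nanometres each way should reproduce the rise in one direction.

To prevent it, work through these steps:

1. Switch on the microscope, lasers, camera and stage 60 to 90 minutes before recording, or longer if spot widths are still changing. Include any objective heater, and shutter the beam to spare the sample.
2. Use a hardware focus lock if available. Otherwise, use image-based autofocus on fiducial beads, or record shorter movies and refocus between them.
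3. Let each mounted slide settle for 5 to 10 minutes, bring buffers to stage temperature before injection, and shield the microscope from draughts.
4. Take a z-stack of multicolour beads in 100 nm steps. If the channels are sharpest at different heights, adjust the splitter's focus where possible, or work midway between them.
5. Measure intensities with Gaussian fits whose widths vary independently in each channel. Larger apertures are a simpler option for sparse fields, at the cost of more background noise.

If refocusing restores the widths but not the FRET, check whether the channels have also shifted sideways, and redo the mapping once warm. If both channels can no longer be focused together, look for drift in the emission splitter.

Mildly affected movies can often be rescued by re-extracting intensities with variable widths, provided the same treatment flattens the duplex traces. Avoid simply subtracting a slope, which could remove real translocation. Before each experiment, check that a duplex stays flat for the length of a full run.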